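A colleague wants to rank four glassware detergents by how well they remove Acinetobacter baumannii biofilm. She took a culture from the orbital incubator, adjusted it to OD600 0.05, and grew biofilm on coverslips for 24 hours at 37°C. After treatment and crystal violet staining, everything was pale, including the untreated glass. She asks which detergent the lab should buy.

The ranking should wait, because faint controls leave little removal to measure. The first thing to change is the shaken starter. In this species, a starter grown without shaking gives much more biofilm on glass at 24 hours, and adjusting the OD does not erase that difference. She should leave a fresh broth culture still at 37°C for about a day, mix it at harvest, and dilute it straight to 0.05. Once she has confirmed the gain against a shaken starter of her strain, she can retest all four detergents using static starters throughout.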